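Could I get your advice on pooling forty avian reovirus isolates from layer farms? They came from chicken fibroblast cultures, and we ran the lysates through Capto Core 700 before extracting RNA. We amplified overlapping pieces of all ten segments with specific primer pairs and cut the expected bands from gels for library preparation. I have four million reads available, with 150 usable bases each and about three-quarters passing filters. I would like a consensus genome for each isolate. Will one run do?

Sequencing reads are divided among the molecules that enter the library, so viral yield depends on what those molecules are. When resin-treated RNA goes through single-primer amplification, chicken rRNA comes along and can leave field isolates just a few percent viral. Such samples need depletion before cDNA synthesis. Your input consists of excised, specific PCR bands, so that background has already been left behind. Go ahead without depletion.

1. Quantify the products and combine them in equal molar amounts within each isolate. Fragment and index them as usual.
2. Allow for a little off-target sequence by assuming 90% viral reads. For 200× depth, you need 200 × 23,500 / (150 × 0.75 × 0.9), or about 46,000 reads per isolate.
3. Pool all forty. They require around 1.9 million reads, so your run has about a twofold margin.
4. Trim the primer sequences, build each consensus and verify at least 30× across every amplicon. Repeat any weak product individually, and remember that the outermost primer sites remain unread.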